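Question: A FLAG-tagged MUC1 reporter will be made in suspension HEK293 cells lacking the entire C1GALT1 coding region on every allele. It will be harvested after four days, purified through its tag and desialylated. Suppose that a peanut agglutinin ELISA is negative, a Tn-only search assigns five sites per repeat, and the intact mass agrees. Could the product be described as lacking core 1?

Model answer: The claim rests on an engineered loss of function, and these are often incomplete. The CLC-0 channel mutant Y512A, for example, keeps closing a gate that is supposedly locked open. Similarly, cells lacking the chaperone COSMC can make minor core 1 that escapes the lectin test. That finding varies between laboratories and calls for a Hex1HexNAc1 search in those cells.

Residual activity, however, needs a residual enzyme. Here the gene for the synthase itself is gone, leaving no protein to fold with or without a chaperone. The intact mass also supplies the routine product verification. The Tn map can be accepted and the reporter described as lacking core 1.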